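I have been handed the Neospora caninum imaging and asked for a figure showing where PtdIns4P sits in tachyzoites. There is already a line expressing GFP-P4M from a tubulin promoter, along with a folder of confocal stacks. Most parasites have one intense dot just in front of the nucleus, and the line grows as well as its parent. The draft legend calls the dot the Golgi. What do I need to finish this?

First I need to know whether that dot exists without the probe. In Toxoplasma, abundant P4M can gather dense granule cargo into a cluster of undersized vesicles near the Golgi, probably by tying up PtdIns4P. Those parasites grow normally, so neither position nor growth helps me. I cannot assume Neospora does the same, so I will test it.

The comparison that matters most is granule cargo in the probe line against the probe-free parent. I will stain both, adding non-binding P4M K568A as a third group. Looking only at the cargo channel, I will score granules as dispersed, clustered or absent in at least 50 vacuoles per group, in each of three replicates. The mutant should lose its green dot whether the structure is native or induced, so only its cargo is informative.

For the map itself, I will start again with a weak binder, GOLPH3, and avoid tandem domains. Even that can cause trouble in excess. I will bin cells by total fluorescence and keep the range where granules resemble the parent's.

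Next I will co-stain for cargo and a trans-Golgi marker. A dot that follows cargo, largely misses the marker and has no counterpart in the parent points to an induced cluster. I must also note cell-cycle stage, since in Toxoplasma P4M moves to the Golgi as division starts and leaves the cargo behind.

If I find clusters, I will measure secretion of a cargo protein that reaches the vacuole membrane, keeping imaging settings fixed. With I as mean intensity and A as area:

Secreted fraction = [(I_membrane − I_parasite nucleus) × A_membrane] / [(I_whole vacuole − I_background) × A_whole vacuole].

Reduced secretion, plus unusually small vesicles by electron microscopy, would confirm the disturbance. My legend will call a pool native only where cargo is undisturbed, and I will make no claim about relative pool sizes.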